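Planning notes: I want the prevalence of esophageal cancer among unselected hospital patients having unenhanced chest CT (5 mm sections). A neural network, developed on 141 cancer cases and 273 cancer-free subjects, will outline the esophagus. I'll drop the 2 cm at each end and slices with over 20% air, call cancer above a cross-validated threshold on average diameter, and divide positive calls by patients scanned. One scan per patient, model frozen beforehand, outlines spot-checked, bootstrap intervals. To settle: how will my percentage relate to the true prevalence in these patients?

The detail that matters is that about a third of the development set had cancer, whereas in unselected hospital patients the figure is probably around 1% or less. At that prevalence, false positives will dominate my count. Esophagitis, hiatal hernia, varices and normal variation can all widen the esophagus, and trimming the ends and excluding air-filled slices will remove only some of these.

The positive fraction equals sensitivity × prevalence + (1 − specificity) × (1 − prevalence). As a rough illustration, 0.5% prevalence with 75% sensitivity and 90% specificity gives about 10% positive calls, a twentyfold overestimate. Even 99% specificity gives about 1.4%. Missed cancers are far too few to compensate, and freezing the model, checking outlines and bootstrapping leave this bias intact.

My percentage will therefore overstate prevalence, probably many times over. Correcting it algebraically would require knowing specificity in these patients extremely precisely. I'll report it as the flag rate, and estimate prevalence by verifying positives and a large random sample of negatives against pathology or registry follow-up.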